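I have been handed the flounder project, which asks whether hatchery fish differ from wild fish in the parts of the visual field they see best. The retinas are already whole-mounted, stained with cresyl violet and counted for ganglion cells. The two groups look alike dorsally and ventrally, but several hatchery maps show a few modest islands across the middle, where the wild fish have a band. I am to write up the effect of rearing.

Those islands lie along the horizontal meridian, where thick vitreous can cling hardest and weaken staining. Missed cells could break up a continuous streak and leave its peak two to three times too low, with peripheral counts unaffected. Before blaming rearing, I will compare meridian and periphery on every slide. Well-stained, widely spaced cells mean real scarcity. Faint stretches are missing data, and any in the streak call for another retina, thoroughly cleared of vitreous. The maps cannot prove this cause, so I will accept islands that recur under even staining.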